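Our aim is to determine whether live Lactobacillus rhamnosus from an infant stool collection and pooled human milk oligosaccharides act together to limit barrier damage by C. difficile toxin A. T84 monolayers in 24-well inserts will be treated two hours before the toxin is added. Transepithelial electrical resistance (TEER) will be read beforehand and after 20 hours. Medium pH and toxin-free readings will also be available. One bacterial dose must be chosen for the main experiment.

**Dose range.** We will test 10³–10⁸ cfu/mL in tenfold steps under toxin, with and without oligosaccharides, alongside oligosaccharides alone. We provisionally expect a peak near 10⁵, whereas conventional inocula above 10⁷ can erase synergy.

**Selection.** Benefit is final/baseline TEER minus that ratio for toxin alone. We will select the inoculum maximizing combined benefit minus both separate benefits, then confirm it independently because supporting evidence is narrow.

**Excluded criteria.** Neither pH nor toxin-free TEER will guide selection, since protective cultures can approach pH 5 and excessive inocula may look harmless until challenged.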